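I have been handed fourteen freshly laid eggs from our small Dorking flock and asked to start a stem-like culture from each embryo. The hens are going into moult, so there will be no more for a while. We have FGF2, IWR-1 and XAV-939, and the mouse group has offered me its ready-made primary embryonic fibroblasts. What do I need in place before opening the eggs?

I should get STO feeders and decline the primary fibroblasts. Both are mouse cells, but in this medium chicken blastoderm mostly differentiates on the primary ones. With fourteen embryos, that could leave me one or two cultures, while STO should give colonies from most. Using both inhibitors will not make up the difference. The reason is unknown, and I cannot assume Dorkings behave identically, so I will at least check my feeders and inhibitor doses on ordinary fertile eggs.

I need to treat the STO with 10 µg/mL mitomycin C for two hours, wash them and freeze aliquots. A day before dissection, I will thaw them into 24-well plates coated with 0.1% gelatin. Each gently dissociated area pellucida gets its own well, both inhibitors and 4 ng/mL FGF2. More FGF2 would risk poorer passaging.

I will feed daily and move colonies to fresh STO with Accutase after two or three days. Even good cultures last only several passages, so I will freeze early and test a thaw.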